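Anyone studying DNA delivery would assume that an effective uptake inhibitor lowers the DNA inside a culture. But when only rare cells import it, the total can climb, probably because the drug makes the other cells leaky, burying any real inhibition.

Neuroscientists meet something similar when they combine whisker touch with light stimulation in mice. Neurons well driven by touch add the two responses, while others fall short, and nobody knows why. The biology differs, but both population figures misrepresent a minority.

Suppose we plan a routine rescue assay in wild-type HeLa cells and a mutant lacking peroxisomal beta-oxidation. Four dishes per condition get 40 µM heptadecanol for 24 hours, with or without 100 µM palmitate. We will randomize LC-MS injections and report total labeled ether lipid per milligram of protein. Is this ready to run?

Ask what that total contains, because members that don't respond will water down those that do. Our subpopulations are phosphatidylethanolamine, PE, and phosphatidylcholine, PC. No analogy tells you which responds, so you need to know this: palmitate almost completely rescues the mutant's ether PE labeling without changing its ether PC, and markedly depresses ether PC labeling in wild type. We would report too small a recovery, against a lowered benchmark.

So revise the plan. Make PE(O-39:7) the primary readout and PC(O-37:4) a separate, secondary one, each normalized to its class standard and protein. Add dishes without heptadecanol and subtract their background. Judge rescue by the mutant's own PE increase, shown beside both wild-type conditions.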